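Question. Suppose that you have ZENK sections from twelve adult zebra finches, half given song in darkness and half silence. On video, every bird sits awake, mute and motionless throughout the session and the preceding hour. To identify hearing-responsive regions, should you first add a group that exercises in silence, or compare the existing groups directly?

Model answer. A stimulus can raise a score by an unintended route, provided that the conditions differ in something else that feeds it. In vision tests, for instance, a sorting rule that groups hard-to-see items can score better, probably because seeing nothing hints at the answer. In playback experiments the extra route is hopping, which song provokes even in darkness. It induces ZENK around the song nuclei, making movement areas seem auditory.

That route requires birds to move, and none of these does, so an exercise group would have nothing to explain. Compare the existing groups directly, keeping all twelve birds, and call regions hearing-responsive where listeners exceed controls.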